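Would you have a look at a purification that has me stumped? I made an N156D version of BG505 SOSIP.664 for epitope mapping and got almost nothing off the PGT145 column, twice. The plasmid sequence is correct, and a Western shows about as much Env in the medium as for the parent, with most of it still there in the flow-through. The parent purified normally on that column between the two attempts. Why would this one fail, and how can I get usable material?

Most likely the mutation has cost you PGT145 binding. N156D removes the N156 glycan, which sits beside the critical N160 glycan and helps hold the apex in the shape PGT145 needs. In BG505 SOSIP.664, this change nearly eliminates PGT145 binding and makes non-native particles more common. Your controls clear the column and expression, so I would switch to a capture that doesn't depend on the apex.

Use 2G12, starting with the flow-through if you kept it. Load at 0.5 to 1 mL/min, wash with 20 mM Tris and 500 mM NaCl at pH 8, elute with 3 M MgCl2 and exchange promptly into TBS. Since 2G12 also captures monomers and dimers, follow it with Superdex 200 or Superose 6. PGT151 is a good alternative that selects cleaved trimers through the gp120/gp41 interface, and Galanthus nivalis lectin followed by SEC will do if you have neither.

The remaining question is how much of your material is just locally altered and how much has opened or fallen apart, which a denaturing Western won't show. For a quick answer, run a blue native Western and a 2G12 capture ELISA on both supernatants, probing with PGT145, PGT151 and a V3 antibody such as 19b. A trimer band with retained PGT151 binding and parent-like 19b binding suggests a local change. Much stronger 19b binding points to opening, while mostly smaller bands indicate poor assembly. Confirm intact trimers by negative stain before adding any Fab, so you don't blame the antibody for particles that were already broken.

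If it is too open or poorly assembled, remake it in a more stable background such as SOSIP.v4.1 or v5.2, and deplete V3-exposed molecules on a 19b column if needed. You could also try N156Q or S158A, which remove the glycan without adding a charge, although either may still loosen the apex. CH505 N156Q with a chimeric gp41, E64K and A316W can be purified on PGT145, but that may not carry over to BG505, so check each new mutant's PGT145 binding before using the column.

For the mapping, purify the parent by the same route and include a distant control such as VRC01. Interpret any lost binding cautiously, because it could reflect a disturbed apex as well as direct contact with the N156 glycan.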